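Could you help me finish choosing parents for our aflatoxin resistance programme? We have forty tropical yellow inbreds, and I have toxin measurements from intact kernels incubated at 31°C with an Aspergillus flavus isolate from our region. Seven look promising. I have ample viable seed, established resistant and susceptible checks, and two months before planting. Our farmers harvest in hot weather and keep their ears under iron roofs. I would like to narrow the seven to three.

Spend those months finding out which of the seven stay resistant when hot. Simply taking the best three is risky, because resistance at 31°C can collapse at 35°C, leaving a good inbred as contaminated as a poor one. That much warming does little to hinder the fungus.

1. Run all seven and both checks at 31°C and 35°C on the same days. Adjust the hotter incubator to match records from local fields and stores. This step matters most.

2. Keep the rest identical. Use your regional isolate on 10 g of intact, viable kernels per flask, at 25% moisture, under gas-permeable stoppers for five days. Do two runs with at least three replicates apiece.

3. Add killed kernels to each incubator. If warming increases toxin only in live grain, suspect weakened resistance. If even killed grain stays clean, suspect fungal suppression. Autoclaving may alter wax and cuticle too, so this control does not isolate the embryo's role.

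4. Record both sporulation and toxin. A line with few spores can still be heavily contaminated.

5. Verify that your checks differ at 31°C. Retain a hot run in which they look alike, since your resistant check may truly have failed.

6. Analyse the logged measurements with terms for inbred, temperature and their interaction, and compare inbreds at each temperature. Write down each inbred's larger toxin mean and favour the three smallest. Should all seven fail hot, bring in other material.

7. Before committing, test those three separately with a shallow cut over the embryo, as their advantage may not survive grain damage.

The heat effect is known from very little germplasm and a single isolate at constant temperatures, so I cannot predict which of yours will hold. Any claim about resistance before harvest will also need field trials.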